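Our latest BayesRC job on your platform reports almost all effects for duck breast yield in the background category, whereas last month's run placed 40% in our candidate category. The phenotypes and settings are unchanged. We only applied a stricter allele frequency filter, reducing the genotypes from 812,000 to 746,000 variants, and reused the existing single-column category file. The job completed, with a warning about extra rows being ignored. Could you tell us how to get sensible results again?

The category file is almost certainly out of step with your genotypes. A single-column file is matched by row order, so the job used the first 746,000 labels and ignored the last 66,000, hence the warning. From the first removed variant onwards, labels were attached to the wrong variants, making your candidate category essentially random.

Please discard that run and rebuild the file:

1. Pair the original category column with the variant IDs from the original 812,000-variant map or .bim file, in their original order. Use chromosome, position and alleles if IDs are missing or duplicated.
2. Look up the category for each variant in the filtered file, preserving the filtered order, and write out that column alone.
3. Confirm that there are exactly 746,000 labels with none missing, and spot-check known candidates, particularly on the last chromosome.
4. Rerun with the same settings and check that the warning has gone.

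The candidate share should return to somewhere near 40%. If it remains much lower, count how many candidates the filter removed, since functional variants are often rarer and may have been lost disproportionately. In that case, consider restoring the earlier threshold.

For future runs, keep a master table of variant IDs and categories, and regenerate the column after every filtering step.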